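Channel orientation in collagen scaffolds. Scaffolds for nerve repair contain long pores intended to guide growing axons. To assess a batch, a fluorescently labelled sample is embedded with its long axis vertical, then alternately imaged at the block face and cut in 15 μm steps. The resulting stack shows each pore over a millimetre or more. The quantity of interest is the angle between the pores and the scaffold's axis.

Small shifts between planes can accumulate, making upright pores appear inclined in a smooth stack. Registering on the pores cannot separate this drift from true inclination. Instead, embed fluorescent spheres about 90 μm across around the sample. Because a sphere's sections share one lateral centre, displacements between matched centres measure differences in plane offset. Solve for all offsets together by least squares, weighting each match by 1/(σ₁² + σ₂²), where σ is centre uncertainty, and fixing one plane. Subtract them before calculating angles. Drift is poorly characterised across instruments, so measure it locally.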